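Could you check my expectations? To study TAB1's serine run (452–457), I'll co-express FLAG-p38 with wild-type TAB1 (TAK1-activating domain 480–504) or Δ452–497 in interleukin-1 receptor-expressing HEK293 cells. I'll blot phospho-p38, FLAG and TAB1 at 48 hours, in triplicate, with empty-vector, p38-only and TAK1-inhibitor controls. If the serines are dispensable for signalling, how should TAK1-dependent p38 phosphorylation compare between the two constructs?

I'd expect Δ452–497 to give much less TAK1-dependent p38 phosphorylation than wild type, probably close to none, even if the serines are completely dispensable.

Lining up the coordinates, the serine run ends at 457, but your deletion continues to 497. That removes residues 480–497, which are 18 of the 25 in the TAK1-activating domain. The remaining seven are very unlikely to bind and activate TAK1. Wild-type TAB1 should therefore raise phospho-p38 relative to FLAG, with a component that the TAK1 inhibitor removes, while the mutant should lose that component.

Would the mutant lane fall all the way to the p38-only level? Possibly not, because TAB1 can also bind p38α and promote its autophosphorylation through a region upstream of your deletion. That residual signal should resist the TAK1 inhibitor. Your controls can separate those routes, and the TAB1 blot can confirm expression if its epitope survives, but neither can tell you whether the serines contributed to the loss.

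I'd make Δ452–457, or preferably replace the six serines with alanines to preserve spacing, leaving 480–504 intact. If the serines are dispensable, that construct should match wild type in inhibitor-sensitive phospho-p38 at comparable expression. Keep Δ452–497 alongside it as a control for loss of TAK1 activation.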